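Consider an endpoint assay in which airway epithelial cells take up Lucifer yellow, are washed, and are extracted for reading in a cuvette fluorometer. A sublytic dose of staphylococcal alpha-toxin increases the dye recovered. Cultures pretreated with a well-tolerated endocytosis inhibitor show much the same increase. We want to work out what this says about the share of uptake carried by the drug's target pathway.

The extract pools all retained dye. In a simple model, the increase over vehicle is therefore

S = P + U + D,

where P is uptake through the target pathway, U is uptake through other routes, and D is any injury-related entry. If the drug blocks a fraction b of P, the combination's increase over drug alone is

S′ = (1 − b)P + U + D′.

Subtracting gives

S − S′ = bP − (D′ − D).

Even with an active drug, equal signals imply P = 0 only if D′ = D. Testing each agent separately never examines D′, which arises only when both are present. Added injury can thus cancel real inhibition. This mechanism is unproven, and evidence for the interaction is limited to chlorpromazine with pneumolysin in glia, so measure damage directly.

Run vehicle, drug, toxin and both over descending toxin doses. In sister cultures, count the propidium iodide-positive fraction during dye exposure. Interpret S − S′ only where toxin stimulates uptake, that fraction is below about 5%, and the drug does not raise it. If no such dose exists, use another inhibitor.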